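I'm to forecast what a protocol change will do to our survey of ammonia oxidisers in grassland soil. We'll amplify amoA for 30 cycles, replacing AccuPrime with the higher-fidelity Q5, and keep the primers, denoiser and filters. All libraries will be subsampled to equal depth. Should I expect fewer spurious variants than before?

Unequal read numbers would be most people's concern, but subsampling takes care of that.

What I can't justify is forecasting total error from a figure that covers only part of it. Reducing a fault that is already corrected downstream gains little, while an unrated fault can grow unnoticed.

Q5 should give fewer substitutions, but denoising removes most of those with either enzyme. My extracts also contain many related amoA genes, on which partial products can prime to form chimeras. Callers miss many, so any increase could pass for greater soil diversity.

Fidelity is no guide to that rate. With 16S V4, this very swap can take chimeras from roughly 1% to 8% while halving base errors. The evidence is limited and unexplained, so for amoA I can only say that spurious variants might rise.

To settle it, I'll amplify a mixture of sequenced amoA clones and some soil extracts with both enzymes, at 30 and 25 cycles. I'll score chimeras against the clone sequences, tally denoised base errors separately, and keep AccuPrime until those measurements support a change.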